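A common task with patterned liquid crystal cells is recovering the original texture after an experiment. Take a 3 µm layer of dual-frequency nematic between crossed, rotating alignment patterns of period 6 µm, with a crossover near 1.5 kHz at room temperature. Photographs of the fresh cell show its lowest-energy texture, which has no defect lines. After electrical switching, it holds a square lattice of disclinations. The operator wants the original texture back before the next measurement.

Pass the drive frequency down through the crossover before holding it low. It is tempting to go straight to a low frequency, where positive dielectric anisotropy pulls the director upright. However, the lattice is protected by an energy barrier, and parts of it can come back when the field is removed. Even 20 Vrms is not a dependable cure. The crossover seems an unpromising place to work because the anisotropy is zero there, but driving near it makes the director fluctuate strongly enough to break up the lines.

Begin by checking the crossover at the actual cell temperature, using dielectric data or the frequency at which the field's aligning action reverses. Warming raises it, so choose a range with room on both sides instead of one fixed frequency.

For this cell, start at 5 kHz and 8 Vrms, and descend to 700 Hz without changing the amplitude. Take tens of seconds at first. Look for flickering and breaking lines, and if some lines persist, descend more slowly or use slightly more voltage. Thicker cells need somewhat higher voltage and closer tuning. Avoid excess, since dielectric heating grows roughly as fV², where f is frequency and V is voltage, and displaces the crossover.

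Remain at 700 Hz until the layer is mostly vertical and no lines are left. Then turn the drive off.

Judge the outcome only after relaxation, and look without polarizers as well, because fine patterns can hide lines between crossed ones. Occasional boundaries between shifted domains are normal, whereas islands of lattice mean that erasure failed. The procedure rests on qualitative observations and has no established optimum speed, so confirm your settings over several cycles. It works only where the line-free texture has the lowest free energy, and it leaves any lines that defects in the alignment pattern require.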